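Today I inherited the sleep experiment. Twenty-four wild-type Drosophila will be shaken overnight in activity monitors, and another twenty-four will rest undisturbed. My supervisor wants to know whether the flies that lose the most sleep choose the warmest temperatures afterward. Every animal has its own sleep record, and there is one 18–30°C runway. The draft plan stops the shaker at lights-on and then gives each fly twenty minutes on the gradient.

The queue worries me most. At twenty minutes each, most flies would wait hours, and about two hours of recovery sleep can erase the warm shift. Meanwhile, preference naturally rises through the day. I could easily lose an effect of only 1–2°C.

That long trial is borrowed from group work. One fly needs only about three minutes to settle, and its position then is much the same as at ten or twenty. I will release each fly, leave it alone for three minutes, read the temperature at its resting place once, retrieve it and recheck the gradient.

Adding two minutes for handling gives 24 flies in two hours. I will run two cohorts on separate days in the same window, alternating deprived flies with controls. I will also stagger the deprivation so that every treated fly has the same brief recovery before its turn.

The three-minute figure has not been widely confirmed. Beforehand, I will try 3, 10 and 20 minutes on about a dozen spare flies apiece and check that any drift is small beside my expected effect.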